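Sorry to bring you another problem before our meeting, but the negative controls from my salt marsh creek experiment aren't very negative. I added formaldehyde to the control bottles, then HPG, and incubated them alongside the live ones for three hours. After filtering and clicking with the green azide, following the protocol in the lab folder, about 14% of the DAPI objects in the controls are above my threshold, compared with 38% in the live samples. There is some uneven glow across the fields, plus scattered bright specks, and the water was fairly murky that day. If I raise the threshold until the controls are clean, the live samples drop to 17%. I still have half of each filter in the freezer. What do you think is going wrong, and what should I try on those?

My best bet is that sediment and detritus are being counted as positive cells. Particles in murky creek water autofluoresce, bind dye and pick up DAPI, which would explain both the specks and the patchy glow. I'd keep the threshold where it is for now, since raising it probably discards real, dim cells too.

Start by looking at about 50 control positives in your existing images. Irregular shapes with diffuse or yellowish DAPI suggest debris, while ordinary cells sitting in bright patches suggest a background problem. Try size and shape limits on the DAPI objects, and subtract local background from each cell. That alone may rescue the data.

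Next, cut small wedges from one live and one killed filter, keeping the rest frozen. Give one pair DAPI only, one the click mix without copper, and one the full reaction. Specks with DAPI only are autofluorescence, so switch to a red or far-red azide, checking an unstained piece in that channel because algal pigments can interfere.

If the specks or glow appear without copper, the dye is sticking or aggregating. Spin the stock for five minutes at full speed, block with 1% BSA for 30 minutes, and cut the azide to about 1 to 2 µM. Follow with three PBS washes and a few minutes in 50% ethanol. A sulfonated picolyl azide helps keep the signal at that lower concentration. If the lab protocol embeds filters in agarose before clicking, try an unembedded wedge too, since agarose can add to the glow.

Less likely, if well-formed control cells light up only in the full reaction, the kill may have been too slow. Did the HPG go in straight after the formaldehyde? Restaining won't fix that, so next time allow 30 minutes in 2% formaldehyde first, and include a live bottle without HPG.

Once the controls are down to a few percent, process all the filters identically and set the threshold at their 99th percentile. If debris still dominates, score coded images by hand and report free-living cells separately, with the control values alongside.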